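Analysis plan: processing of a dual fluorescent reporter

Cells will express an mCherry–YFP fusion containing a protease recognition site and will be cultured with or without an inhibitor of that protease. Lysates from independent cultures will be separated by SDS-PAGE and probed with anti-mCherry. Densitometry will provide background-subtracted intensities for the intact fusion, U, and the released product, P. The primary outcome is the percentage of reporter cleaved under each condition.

We will treat P/(P + U) as a potentially large underestimate. Free mCherry can yield much less signal per molecule than its precursor, lowering apparent cleavage severalfold even when exposure is linear.

**Calibration.** Every membrane will carry equal amounts of fully cleaved and uncleaved reporter. We will calculate k = P(fully cleaved)/U(uncleaved) and report f = P/(P + kU). Because the generality of the bias is uncertain, no outside value of k will be used.

**Confirmation.** The same lysates will be probed with anti-GFP, and the YFP fraction will be calculated separately. Disagreement will indicate detection bias. Since fragments of similar size may be lost together, we will also measure FRET loss, scaled between the two standards, even if the antibodies agree.

**Mass balance.** Equally loaded lanes will provide 1 − U(untreated)/U(inhibited). This estimate is secondary because it includes degradation and is noisy when cleavage is slight.

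**Reporting.** If calibration and confirmation are unavailable, we will present signal shares, interpret only broad trends, and state that true cleavage may be much higher.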